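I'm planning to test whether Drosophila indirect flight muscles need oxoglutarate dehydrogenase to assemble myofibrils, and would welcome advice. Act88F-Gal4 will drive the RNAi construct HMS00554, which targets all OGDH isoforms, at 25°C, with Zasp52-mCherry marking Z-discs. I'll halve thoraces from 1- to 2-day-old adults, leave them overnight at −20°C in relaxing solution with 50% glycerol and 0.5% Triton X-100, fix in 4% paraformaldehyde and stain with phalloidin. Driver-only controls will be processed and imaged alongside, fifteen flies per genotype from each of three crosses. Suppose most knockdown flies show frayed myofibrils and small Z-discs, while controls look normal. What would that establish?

It would be good evidence that indirect flight muscles need OGDH to build normal myofibrils with full-sized Z-discs.

Act88F-Gal4 acts mainly in these muscles and is active during pupal myofibril growth, so the result points to a requirement within the muscle. Z-discs widen as myofibrils add filaments, and small discs in such young adults fit impaired growth. Normal controls processed alongside make glycerination or dissection an unlikely source of the fraying, and three crosses guard against one bad vial.

Could the construct be silencing something else? That is chiefly a concern with long hairpins, which are diced into many different small RNAs. HMS lines express a short hairpin with a single 21-nucleotide guide, designed to avoid extended matches to other transcripts. Partial seed matches remain possible, but usually repress weakly. To explain your result, one would have to hit a dose-sensitive muscle gene hard enough to damage most flies, while the fully matched knockdown of a TCA cycle enzyme did little in this intensely oxidative tissue. That is much less likely than the direct explanation. An independent hairpin is the customary confirmation for publication, and I would expect it to agree.

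Go ahead as planned. Score blind, treat the fly as the unit, and report the fraction affected and Z-disc diameter for each cross. Whether OGDH contributes through metabolism or through a structural role would be the next question.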